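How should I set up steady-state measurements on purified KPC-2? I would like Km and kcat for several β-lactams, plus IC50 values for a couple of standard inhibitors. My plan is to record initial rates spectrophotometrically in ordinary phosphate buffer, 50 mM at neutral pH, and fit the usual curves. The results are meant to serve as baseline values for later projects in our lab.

Your buffer would be part of the result. Phosphate inhibits KPC-2 competitively at pH 7, with an apparent Ki of about 7 mM, raising Km without consistently changing kcat. It may sit in the pocket that binds the substrate's carboxylate, though that is only a possibility. Curves collected at a single buffer concentration won't reveal the inhibition, however well they fit.

Here is what to do.

1. For substrate kinetics, make up 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0. This is the change that matters most. With cephalothin, expect about five times the kcat/Km you would get under your plan. Dropping phosphate to 10 mM gets you only partway.

2. Leave the HEPES at 10 mM. Although it inhibits nitrocefin hydrolysis only weakly, cephalothin Km is about three times as high at 100 mM. A large fitted Ki doesn't clear a buffer.

3. Check your assay with replicated saturation curves at buffer concentrations from 10 to 100 mM. Hold pH constant, and add NaCl to the weaker solutions so that ionic strength matches throughout. If Km or kcat trends, your constants depend on the mixture.

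4. To test for competition, fit all those curves globally to v = Vmax[S]/(Km(1 + [buffer]/Ki) + [S]), and compare that fit with other inhibition models. Don't use the 7 mM figure to back-calculate constants, because it is too rough.

5. For inhibitors, dilute the phosphate and measure IC50 over a similar series. Avibactam and clavulanate look roughly five to seven times weaker in 75 mM phosphate than in 10 mM. It isn't established that HEPES improves these measurements.

6. Record buffer, concentration and salt with each number, and compare only like with like. HEPES values aren't a ceiling, since unsalted Tris gives still higher cephalothin efficiency, although it buffers poorly at pH 7.

Build your baseline on dilute HEPES with NaCl for substrates and dilute phosphate for inhibitors.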